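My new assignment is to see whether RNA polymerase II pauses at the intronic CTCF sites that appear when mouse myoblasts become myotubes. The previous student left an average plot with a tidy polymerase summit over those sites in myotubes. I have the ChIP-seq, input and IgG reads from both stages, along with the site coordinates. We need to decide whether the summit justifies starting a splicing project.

Before anything else, I'll plot myotube input over those same coordinates. Input alone can climb two- to threefold at intronic CTCF sites, so the summit may simply reflect how much DNA they release. That remains possible with flat IgG, flat control sites and corrected mappability. Myoblast input can't substitute, because chromatin changes during differentiation.

Next I'll pick an unbound position in each site's transcript, matched for splice-site distance, and profile both libraries there. With identical processing and comparable depth, I can divide ChIP reads per input read at CTCF sites by the same quantity at controls. I'll run Fisher's exact test on each bin's four counts, check the cutoff with shuffled site labels, and make sure start-site enrichment survives.

A quotient near one gives the project no support, although individual loci might still pause. A higher quotient sends me looking for an input trough. Even without one, active promoters and highly expressed muscle genes could mislead me, so I'd want an independent assay, ideally GRO-seq showing a sense-strand peak at the same position, before we commit.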